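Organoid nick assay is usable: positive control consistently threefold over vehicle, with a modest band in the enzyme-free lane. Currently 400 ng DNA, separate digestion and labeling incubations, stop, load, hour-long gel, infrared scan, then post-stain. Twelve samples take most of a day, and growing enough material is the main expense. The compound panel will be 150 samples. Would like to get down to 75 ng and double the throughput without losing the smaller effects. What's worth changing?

I'd shrink the reaction and wells, add a quick cleanup, then run more lanes for less time. Keep the incubations separate initially, since batching alone should double throughput.

First, identify that enzyme-free band, which could swamp small effects at 75 ng. Run no-DNA, no-polymerase and no-digestion-enzyme controls, with and without a P30 gel-filtration spin column. A band without DNA or polymerase suggests dye-dUTP impurities, which can migrate with DNA and shrink fold changes. If it survives the column, try less labeled nucleotide or a bead cleanup. One requiring both DNA and polymerase, but no digestion enzyme, reflects existing breaks, so use gentler extraction and wide-bore tips.

Then make these changes:

- Reduce the volume. Aim for 5 to 10 µL in a sealed PCR plate, keeping reagent concentrations unchanged, and load everything into narrow wells. Try half the polymerase alongside, in case it improves signal over background.
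- Pass stopped reactions through P30, topping up to the column's minimum volume. Skip this only if your dye batch's unpurified blanks are negligible beside a 75 ng vehicle sample.
- Process 24 to 48 samples together. Use master mixes, a multichannel pipette and two comb rows, starting and stopping reactions in the same order.
- Try a 25 to 30 minute gel. That should suffice after cleanup, but keep the upper row's residual dye out of the lower row.
- Post-stain while the next batch runs. Keep this normalization, because recovery and loading errors can hide small effects.

Before the panel, compare 400, 150 and 75 ng from the same preps, using vehicle, positive control and a weak positive in triplicate on two days. Mixing one part positive-control DNA with three parts vehicle DNA gives an expected 1.5-fold sample without growing more organoids. Adopt 75 ng if the threefold response holds and the mixture separates clearly from vehicle, ideally with CVs around 10% or less. If bands are faint, try CF680R-dUTP, which is bright but needs the cleanup. Otherwise, 150 ng still saves over 60% of your material.

If you need more speed, test combined digestion and labeling against that same mixture, provided the buffers and temperatures are compatible. For the panel itself, put vehicle and an aliquot of pooled positive control in every gel row, and spread biological replicates across batches.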